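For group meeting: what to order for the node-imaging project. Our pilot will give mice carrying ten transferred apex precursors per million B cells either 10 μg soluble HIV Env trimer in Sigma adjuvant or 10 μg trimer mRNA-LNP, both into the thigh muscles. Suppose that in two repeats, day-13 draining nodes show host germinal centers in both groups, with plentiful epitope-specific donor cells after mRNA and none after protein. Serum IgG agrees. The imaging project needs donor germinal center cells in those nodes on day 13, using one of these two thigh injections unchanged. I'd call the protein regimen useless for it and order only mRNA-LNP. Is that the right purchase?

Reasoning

Ten precursors per million B cells means roughly 500 to 1,000 in a whole mouse, and only about ten in a node at any moment. Recruitment could therefore be chancy, and one empty node would tell me little. However, recirculation brings more cells through over several days, and two repeats with plentiful donor cells after mRNA and none after protein are hard to blame on sampling.

Could the protein injection simply have failed? Host germinal centers suggest that the sampled nodes responded, while the mRNA group shows that the transferred cells survive, can respond and can be detected. The equal masses are not equal antigen doses, since 10 μg of trimer is a single bolus of a few tens of picomoles, whereas mRNA produces antigen for days. A real difference in recruiting rare cells against host competition is quite plausible.

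The protein might still prime donor cells elsewhere, such as the spleen, or on another schedule. The serum agreement makes a large hidden response less likely, although serum at day 13 could miss a small one. That would matter if I were claiming that the protein cannot prime these precursors at all. It does not affect this purchase, because the project fixes the nodes, the day and the injection, and the pilot tests exactly those conditions. A different route, adjuvant or multimeric form is likewise outside the choice available.

Taking the plentiful donor cells to be those scored within the germinal centers, I am confident the pilot supports the decision. I would describe the protein regimen as unsuitable for this particular imaging experiment and order only the mRNA-LNP.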